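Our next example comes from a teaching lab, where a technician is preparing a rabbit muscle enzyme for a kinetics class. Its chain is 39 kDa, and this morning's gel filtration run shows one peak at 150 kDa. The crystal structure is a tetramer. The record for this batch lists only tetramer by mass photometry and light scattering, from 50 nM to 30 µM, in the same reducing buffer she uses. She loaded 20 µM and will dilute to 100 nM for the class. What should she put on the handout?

Look first at the batch record, because it tells you that this very material has already been weighed independently of shape. Two methods found one species, in her buffer, over a range covering both her column run and the class assay. So go ahead and divide. You get 150 over 39, about 3.8, and she should write "tetramer, 156 kDa". The small shortfall is well within ordinary calibration error.

When would I stop you from doing that? I would stop you if the column and somebody else's crystal were all you had. Elution follows hydrodynamic size, and the column dilutes the sample, so a compact or dissociating hexamer can pass for a tetramer. One cysteine that differs between strains can also change what assembles. Then you would check the sequence and redox state and measure masses at several concentrations.

Here the sequence is the same because the batch is the same, the redox conditions match, and the concentration series exists. Some proteins simply hold one state. She needs no further experiments and can print the handout.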